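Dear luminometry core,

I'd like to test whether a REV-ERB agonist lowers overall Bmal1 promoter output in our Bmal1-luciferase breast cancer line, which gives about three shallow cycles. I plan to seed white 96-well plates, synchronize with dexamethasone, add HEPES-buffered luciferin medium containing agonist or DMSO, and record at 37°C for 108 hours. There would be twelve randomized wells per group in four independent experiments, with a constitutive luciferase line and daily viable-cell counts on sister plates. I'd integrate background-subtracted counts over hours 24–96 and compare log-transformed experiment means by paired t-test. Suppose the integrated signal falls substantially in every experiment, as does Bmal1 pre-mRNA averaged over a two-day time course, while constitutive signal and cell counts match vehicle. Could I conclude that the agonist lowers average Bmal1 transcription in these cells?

Light output depends on luciferase activity, ATP, oxygen and luciferin supply as well as on transcription, so the agonist could dim the wells without touching the promoter. It might inhibit the enzyme, absorb emitted light, depress metabolism or encourage luciferin export. Each of these should also dim the constitutive line, assuming it carries the same luciferase in the same background. That signal matches vehicle, and the matching viable counts make slower growth or cell death similarly unlikely explanations.

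The recording conditions have side effects too. Dexamethasone alters many genes besides resetting the clock, DMSO can influence rhythms, and HEPES can generate peroxide in illuminated medium. However, both groups share these exposures, and recording takes place in darkness. White plates glow briefly after handling and fresh medium provokes a transient response, but both should have largely faded by hour 24. Evaporation over 108 hours should add scatter without favouring either group in a randomized layout.

A more specific concern is that shifting the phase or period could change the integral while leaving the true mean alone. The 72-hour window covers roughly three cycles, however, and the oscillation is shallow, so an unmatched fraction of a cycle could hardly produce a substantial fall. Loss of synchrony would likewise flatten the trace without necessarily lowering its average.

Finally, an inserted promoter fragment might respond differently from the native gene. The pre-mRNA result addresses this, because it follows the endogenous locus, needs no light chemistry and is largely independent of mature message stability. Faster splicing could lower pre-mRNA, but would not readily explain the accompanying fall in reporter output.

The risk of a misleading result therefore appears low, and the experiment can go ahead as planned. Those findings would support, with good confidence, the conclusion that the agonist lowers average Bmal1 transcription in these cells under these conditions. Whether it acts through REV-ERB is a separate question on which that conclusion does not depend.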